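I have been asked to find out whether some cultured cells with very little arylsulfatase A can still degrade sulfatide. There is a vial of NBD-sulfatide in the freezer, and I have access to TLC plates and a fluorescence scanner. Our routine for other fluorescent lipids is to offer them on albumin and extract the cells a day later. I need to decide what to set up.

With so little enzyme, I need plenty of substrate inside and good recovery of product. Our routine would cost me both. Sulfatide carries a negative charge, so I can treat it like DNA in a transfection and expect around triple or quadruple the uptake albumin gives, though I should check that in my cells. Each 35 mm dish gets 5 nmol dissolved in 1.5 µL methanol and mixed with 1.5 µL FuGENE HD. After six hours I will wash, chase for eighteen, and analyze the chase medium, since most fluorescent product ends up there.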